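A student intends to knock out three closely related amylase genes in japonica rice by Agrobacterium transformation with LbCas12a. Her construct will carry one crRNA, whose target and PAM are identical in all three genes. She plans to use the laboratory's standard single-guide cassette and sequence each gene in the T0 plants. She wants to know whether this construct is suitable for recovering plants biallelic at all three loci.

Question 1. When does the arrangement of guides become a concern in a rice multigene knockout?

It matters when several different crRNAs must be expressed in stable transformants. A compact array with ribozymes at its ends alone can then give poor editing, even from a strong Pol II promoter of its own. The starting choice there is a dedicated Pol II cassette with hammerhead and HDV ribozymes surrounding each crRNA. Since labs disagree on the outcome, one checks both layouts with matching spacers.

Question 2. Does that concern apply to her three genes?

No, it doesn't. She has three loci but only one crRNA, which recognizes them all. There is no multi-guide array to arrange, and so there are no array layouts to compare.

Question 3. What should she do next?

She should clone the spacer, transform, and sequence each locus with gene-specific primers so that the relatives aren't confused. She can then keep plants with disabling mutations in all six alleles. The standard single-guide cassette is the right choice, and she should proceed with it.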